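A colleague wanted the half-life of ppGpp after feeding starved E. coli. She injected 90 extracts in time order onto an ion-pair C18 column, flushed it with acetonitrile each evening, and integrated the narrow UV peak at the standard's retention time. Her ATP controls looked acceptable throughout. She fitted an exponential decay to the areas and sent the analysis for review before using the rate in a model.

The half-life cannot be accepted yet, because time after feeding is confounded with column use. Within 30–50 injections, some ppGpp can spread into a flat component overlapping the narrow peak. Omitting it would exaggerate the decay, and normal ATP peaks do not exclude this. No established correction factor exists.

She should compare a fresh ppGpp standard with her earliest one, then remove the suspected cause, divalent metals that acetonitrile leaves behind. On a column rated for pH 8, this means flushing with 50 mM EDTA at pH 8.0, with 5% acetonitrile rinses before and promptly afterward. Organic cleaning and ion-pair re-equilibration follow. A restored peak would support the metal explanation, for which the evidence is indirect.

The extracts then need reinjecting, initially with that treatment every 20–25 runs and a ppGpp standard every ten. The end of the decay also requires sensitivity that even clean C18 may lack. If extracts spiked at those low levels cannot be quantified, she should obtain the curve by strong anion exchange.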